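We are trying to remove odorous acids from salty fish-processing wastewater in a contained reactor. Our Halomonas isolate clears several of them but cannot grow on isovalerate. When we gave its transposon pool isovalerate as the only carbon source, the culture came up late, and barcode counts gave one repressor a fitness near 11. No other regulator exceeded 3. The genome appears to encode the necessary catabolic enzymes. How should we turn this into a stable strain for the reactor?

Enrichment in a pool measures growth relative to the other mutants, and most of yours were not growing. Since fitness is approximately log2(final abundance/initial abundance), normalized to zero for a typical gene, 11 could describe a strain far too slow for your reactor. Nor can single insertions reveal what two deletions would do. One of those lesser regulators may control a step that remains limiting after the first repressor is gone.

Begin by repeating the screen alongside isobutyrate, 2-methylbutyrate, valerate, and leucine, with glucose as the control. Adjust that panel so it contains both good and poor substrates for the parent.

Treat any regulator with isovalerate fitness above 1 and a t-score above 4 as a candidate. Give priority to those strongly enriched on a related compound and unremarkable on glucose. For each, inspect nearby operons and the known targets of homologs. If its mutants gain while mutants in adjacent catabolic genes lose in the same medium, it probably represses those genes. Pick the partner whose targets best complement the leader's. Work out the pathway from compounds that support the parent, because a pool dominated by one mutant can understate an enzyme's importance.

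Now make in-frame deletions of the leader, the partner, and both, all in one round, postponing uncorroborated candidates. Testing singles first could lead you to discard a partner whose benefit appears only in combination.

Grow these strains and the wild type in replicate on isovalerate and every related compound. Compare lag, rate, and final density, and look for harm to growth on acids you already clear. Then measure removal of each acid from real wastewater. You need both tests, since other acids in the mixture may induce isovalerate catabolism.

This depends on your annotated pathway being functional. How often such pairs help is unknown, so adopt a single deletion if it performs as well as the double.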